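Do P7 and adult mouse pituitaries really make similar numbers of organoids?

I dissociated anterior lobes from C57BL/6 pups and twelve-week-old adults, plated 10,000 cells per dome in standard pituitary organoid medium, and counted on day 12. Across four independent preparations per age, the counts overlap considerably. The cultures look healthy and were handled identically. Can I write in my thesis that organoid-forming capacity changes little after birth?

Not yet. The standard medium was optimized for adults, and its rich mix of factors holds neonatal cells back, pushing your comparison toward no difference.

Repeat with every suspension split between that medium and a reduced one containing just the supplemented base, RSPO1, EGF, the p38 inhibitor SB202190 and cholera toxin at unchanged concentrations. Expect many times more pup organoids and little change in adults. Make this your main comparison, and report both media. The supporting evidence is narrow, so verify that adult counts stay level, since a drop would exaggerate the age gap.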